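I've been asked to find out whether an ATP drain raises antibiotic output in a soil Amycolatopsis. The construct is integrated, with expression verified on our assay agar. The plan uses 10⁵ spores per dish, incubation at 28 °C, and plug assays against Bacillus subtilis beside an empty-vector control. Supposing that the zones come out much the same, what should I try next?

Most people would suspect a silent construct, but expression is verified on this very medium. I'm less sure that my control is really untreated, since something else could be doing the construct's job. When a substitute is already in place, the real thing seems to add little. A protein that pairs up on binding an iron–sulfur cluster can purify already paired without one, probably bridged by a stray metal, so the cluster seems unnecessary for pairing.

My substitute would be ordinary hunger in an overpopulated dish. It would enlarge the control's zones and make me underrate the drain.

In Streptomyces, high plating density can trigger antibiotic production, probably by exhausting nutrients. That isn't found consistently, and Amycolatopsis needs its own check. So I'll next plate 10³, 10⁴ and 10⁵ spores, each on 20 mL of agar. If crowding is responsible, the control's zones should shrink towards 10³, and I'll compare the strains there. I'll also run extracts on one LC-MS instrument before recording no effect.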